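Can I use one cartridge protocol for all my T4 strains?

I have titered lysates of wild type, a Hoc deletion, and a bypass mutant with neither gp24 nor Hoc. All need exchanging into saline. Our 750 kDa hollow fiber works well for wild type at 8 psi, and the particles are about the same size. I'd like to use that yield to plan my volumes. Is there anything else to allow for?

Sharing one protocol and yield is the usual approach, but size predicts only retention. Your mutant without gp24 and Hoc can lose infectivity even at that pressure, despite Hoc's reputation for contributing little to stability.

Put that strain over Sepharose 4B by gravity in your final buffer, collect the void-volume peak, and keep it cool and near neutral pH. It will be diluted, which is often fine for plaque or adsorption assays.

Before pumping either mutant, try a small portion alongside wild type at your real pressure, flow and number of passes. Keep an unpumped sample in saline equally long. Titer the input, exchanged material, concentrate and permeate in replicate that day, then calculate:

recovery = (titer out × volume out)/(titer in × volume in).

An unchanged titer after fivefold concentration means you lost 80%. Mutant-specific loss that the permeate, a system rinse and the unpumped sample cannot explain suggests mechanical damage.

The evidence is too sparse to supply a correction factor, so scale up only if your own repeated pilots deliver enough.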